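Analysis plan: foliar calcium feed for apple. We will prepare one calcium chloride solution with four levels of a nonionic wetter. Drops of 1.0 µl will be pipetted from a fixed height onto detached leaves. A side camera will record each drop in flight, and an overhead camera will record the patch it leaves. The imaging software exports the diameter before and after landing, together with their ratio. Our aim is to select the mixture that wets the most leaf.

The primary outcome will be wetted area, A, traced from above at one common time after the patches settle. We will rank mixtures by A and report the gain from each increase in wetter.

The exported ratio will not decide the ranking. Pipetting surfactant solutions can trap air, especially at higher concentrations. This enlarges the in-flight diameter, D₀, without adding liquid, so the ratio can fall while coverage improves. Replication cannot remove that bias.

Any normalisation will use the diameter calculated from liquid volume, Dₗ = (6V/π)^(1/3), which is 1.241 mm here, giving the index √(4A/π)/Dₗ.

We will inspect flight frames for bubbles and flag drops whose excess over Dₗ exceeds the scatter among wetter-free controls. Their air fraction will be estimated as 1 − (Dₗ/D₀)³. If large drops show no bubbles, we will weigh a batch to check delivery. We will also rank bubble-free drops separately, since bursting can enlarge a patch.

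Evidence for trapped air is qualitative and limited to one surfactant and leaf species, so our images must establish whether it occurs here.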